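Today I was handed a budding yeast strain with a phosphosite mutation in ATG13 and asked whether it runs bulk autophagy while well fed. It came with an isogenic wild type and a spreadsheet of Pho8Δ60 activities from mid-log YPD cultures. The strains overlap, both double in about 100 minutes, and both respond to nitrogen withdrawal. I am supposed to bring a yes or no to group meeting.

I first need to ask whether this experiment could have given a yes. Growing cells share their activated reporter with their daughters, so the excess over background settles near flux × doubling time / ln 2. Mine hold about 2.4 hours' worth. A fifth of starvation flux would yield roughly an eighth of a four-hour starvation increase, which I could easily miss.

The matching doubling times are no comfort, since dilution compresses the difference without removing background. The starvation response only shows that the assay works when division has nearly stopped. What I need most is fed cells that are not dividing.

I will keep three cultures per strain in log phase overnight at 30 °C, in YPD and also in synthetic medium, where growth is slower and this approach is better supported. After diluting to OD600 0.3 and taking a starting sample, I will split each into three.

One portion gets 200 mM hydroxyurea for S-phase arrest, from a fresh 2 M solution in the same medium, mixed one part to nine parts culture. I cannot use rapamycin, which would cause autophagy itself. Another gets plain medium and regular dilution to stay in log phase. The last goes without nitrogen for four hours.

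I will track OD to confirm slowing, and harvest 15–20 OD units from treated and untreated portions at four and eight hours. A yes means protein-normalized activity rises in the arrested mutant alone. A wild-type rise would mean drug stress is confounding things.

I also want Sch9 Thr737 still phosphorylated, compared with starved cells, to show TORC1 is on. Deleting ATG17 should remove the signal and deleting ATG19 should not. Atg11 dependence would not prove selectivity. Autophagic bodies in electron micrographs of untreated pep4Δ mutant cells would show the drug is unnecessary for induction.

The precedent is one allele, dilution was not directly measured, and continued mass gain prevents absolute flux estimates. Still, a negative after arrest would carry more weight. For now, my answer is "inconclusive."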